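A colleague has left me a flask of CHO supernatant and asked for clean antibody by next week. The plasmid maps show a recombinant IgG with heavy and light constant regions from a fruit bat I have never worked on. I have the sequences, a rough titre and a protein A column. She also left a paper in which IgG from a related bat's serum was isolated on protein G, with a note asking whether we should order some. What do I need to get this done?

Serum IgG can be a mixture of subclasses with different resin preferences, while a recombinant antibody is just one. Her paper therefore cannot rule out protein A for this flask. Black flying fox IgG1 binds either resin even though flying fox serum prefers G, although subclass mixture remains an untested explanation for that. Nor is G automatically safer, since it usually needs about pH 2.7 for elution instead of 3.0.

First I will identify the subclass from the maps and look for binding information on that subclass itself. If it is black flying fox IgG1, I can go directly to protein A.

Otherwise, I will align the Fc with human IgG1 and inspect the residues that contact proteins A and G at the CH2–CH3 junction. If the protein A footprint is largely conserved, a few substitutions will not stop me trying it. For other bats this is only a prediction, so I will test a portion first.

I will clarify that portion, save some, and load below capacity. The wash will be 25 mM Tris, 25 mM NaCl, pH 7.4, and the elution buffer will be 100 mM sodium acetate, 150 mM NaCl, pH 3.0. I must neutralise promptly and exchange into PBS.

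The flow-through stays in the fridge, because it decides the order. I will compare its heavy chain with that in the load and eluate, since spare light chain could look like failed capture. If plenty of intact antibody has passed through, we buy protein G.

Then I want reduced bands near 50 and 25 kDa, allowing for small shifts, and a size-exclusion peak matching human IgG1. Last comes antigen binding, using a secondary I have checked against this construct. Anti-bat reagents vary, so I will not blame the purification for a low signal alone.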